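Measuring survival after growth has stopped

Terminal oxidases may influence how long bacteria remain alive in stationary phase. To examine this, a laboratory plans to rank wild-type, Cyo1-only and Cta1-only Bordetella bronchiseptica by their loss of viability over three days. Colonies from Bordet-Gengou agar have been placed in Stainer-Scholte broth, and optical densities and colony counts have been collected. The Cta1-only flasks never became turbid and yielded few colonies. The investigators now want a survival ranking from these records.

A broth culture reflects the medium its inoculum came from as well as its genotype. The Cta1-only strain does not start in Stainer-Scholte broth directly from Bordet-Gengou plates, yet grows nearly normally after passage on Stainer-Scholte agar. Ranking it last would confuse a culture that never grew with one that died in stationary phase.

Repeat the experiment with every strain following the same route.

1. Recover the stocks on Bordet-Gengou agar at 37°C, giving the Cta1-only strain 72 hours.
2. Restreak once on Stainer-Scholte agar containing the broth's supplement, and wait for pickable colonies. This is the decisive step.
3. Raise at least three single-colony broth starters per strain and dilute each to an OD600 of 0.1.
4. Express later viable counts as fractions of the count on entering stationary phase, at about 12 to 18 hours.

Beyond roughly 30 hours, turbidity conceals cell death. Expect Cta1-only cells to lose viability more slowly than wild type, and Cyo1-only cells faster. Because the need for passage is known only qualitatively in one background, confirm it with equally dense inocula from both agars.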